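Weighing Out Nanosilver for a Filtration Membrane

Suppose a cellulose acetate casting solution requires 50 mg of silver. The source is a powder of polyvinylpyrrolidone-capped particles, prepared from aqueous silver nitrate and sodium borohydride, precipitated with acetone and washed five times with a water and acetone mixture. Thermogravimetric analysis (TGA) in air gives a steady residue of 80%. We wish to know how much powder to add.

Dividing 50 mg by 0.80 gives only the minimum amount. Borohydride ends up as sodium borate, which is poorly soluble in acetone-rich liquid and can precipitate afresh at every wash. It dehydrates on heating but remains in the pan, so the residue is an upper bound on silver.

The salt can account for about a fifth of the crystalline material, enough to leave a dose roughly a sixth short. Evidence for that size is slight, so examine each batch as follows.

First, record an X-ray diffraction pattern with copper radiation from about 5 to 90° 2θ. Inspect the region below silver's first peak, near 38°, for borates such as tincalconite, a hydrated sodium borate.

Second, quantify every crystalline phase by Rietveld refinement. The fractions omit polymer and amorphous borate, and silver's strong absorption can make its share read low.

Third, estimate the silver fraction as w = R × S / (S + 0.69T). R is the TGA residue fraction, S and T are the silver and tincalconite weight fractions, and 0.69 is the share of tincalconite's mass left after dehydration. If S were 0.85 and T were 0.15, our powder would have w of about 0.71 and we would need about 70 mg.

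Fourth, and most important for accurate dosing, digest a weighed portion in nitric acid and determine silver by atomic absorption, plasma emission or thiocyanate titration. Divide 50 mg by this measured fraction.

Finally, compare the assay with the residue. Agreement supports a residue of pure silver, whereas a lower assay calls for boron and sodium analysis. Mass lost below about 200 °C may be hydrate water, but borate can be present without such a loss. If the salt must go, dialyze, ultrafilter or centrifuge in water alone, and repeat the assay.

Boron-free syntheses and powders shown to be salt-free need no borate correction. Coagulating the membrane in water may wash the salt out, though it cannot restore missing silver. A film formed solely by evaporation should retain the salt.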